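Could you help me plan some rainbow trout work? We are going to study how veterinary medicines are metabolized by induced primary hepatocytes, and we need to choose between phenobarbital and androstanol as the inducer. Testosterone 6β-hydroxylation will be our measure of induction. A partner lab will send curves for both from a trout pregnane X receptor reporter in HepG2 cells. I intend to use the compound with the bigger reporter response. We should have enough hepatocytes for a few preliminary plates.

A choice made straight from the reporter could leave you with the weaker inducer. With zebrafish, a HepG2 reporter roughly predicts the active concentrations of these two compounds but reverses the order of their hepatocyte maxima. Whether trout behave likewise is not established, so spend your preliminary plates finding out.

1. Culture the hepatocytes at your usual trout density and temperature, and include vehicle and viability controls.
2. Use the reporter curves to place your first concentrations. As starting ranges borrowed from zebrafish, center androstanol near 20 μM and extend it to about 200 μM, and take phenobarbital to about 3 mM. Do not call phenobarbital inactive on a series that stops at 100 μM, as most of its effect may lie higher.
3. Divide the wells at each concentration into two sets. Refresh the dosing medium in one set during exposure, for example at 24 hours, and leave the other alone. This checks whether loss of inducer affects the comparison.
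4. After 48 hours, measure testosterone 6β-hydroxylation, plot it against concentration, and find each compound's maximum in viable cultures. This is the measurement on which your choice should rest.
5. Compare the order in the unrefreshed wells with the reporter's. If they agree, use the reporter ranking provisionally for these two compounds. If the order is reversed and refreshing closes the gap, replenish throughout the main work. If the reversal survives refreshing, follow the hepatocytes, and measure the remaining parent compound before putting it down to metabolism.
6. If you later judge induction with one of the medicines as substrate, rank the inducers again with that substrate.

Should cells run short, drop the refreshed set, keep both full curves, and choose the compound with the higher maximum in your trout hepatocytes.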